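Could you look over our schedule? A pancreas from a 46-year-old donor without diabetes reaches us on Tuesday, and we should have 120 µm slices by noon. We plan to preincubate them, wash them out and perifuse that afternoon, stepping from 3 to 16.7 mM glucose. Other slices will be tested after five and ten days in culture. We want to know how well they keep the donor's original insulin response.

Move the baseline run to Wednesday. Cutting temporarily blunts glucose-stimulated insulin secretion, and an afternoon of preincubation and washout does not appear to restore it. Tuesday's result would understate your donor and flatter both later time points.

Culture the slices for about 24 hours on gas-permeable perfluorocarbon dishes so that their cores stay oxygenated. At noon on Wednesday, begin your usual preincubation, washout and perifusion, and use that result as the reference. The evidence for this timing is limited, so if tissue allows, compare neighboring slices on Tuesday and Wednesday.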